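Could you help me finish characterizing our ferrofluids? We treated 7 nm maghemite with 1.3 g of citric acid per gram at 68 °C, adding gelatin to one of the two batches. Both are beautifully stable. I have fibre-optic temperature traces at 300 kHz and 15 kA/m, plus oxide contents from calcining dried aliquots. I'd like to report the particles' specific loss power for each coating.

Most people would start by dividing the watts by the calcined mass. However, that residue includes iron the acid etched into complexes and fragments below about 3 nm, which give negligible heat. Expect roughly half your iron to be in those forms, and possibly far more with gelatin. The amount depends on preparation, so measure both batches as follows.

First, run a sealed, known volume of each finished fluid in a magnetometer at 250 K, up to 5 T. Subtract the diamagnetic background and fit the linear high-field region. Its intercept is the spontaneous moment.

Next, divide that moment by about 50 A·m²/kg, provided microscopy still shows 7 nm cores. This gives the aliquot's magnetic oxide mass. Scale it to the volume you heated and convert to grams.

Then divide your heating power, corrected for background and heat loss, by that mass.

Finally, compare magnetic oxide with calcined oxide for equal volumes. A citrate-free dispersion should give a ratio near one. Publish each ratio with the field settings and the assumed magnetization, including its uncertainty.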